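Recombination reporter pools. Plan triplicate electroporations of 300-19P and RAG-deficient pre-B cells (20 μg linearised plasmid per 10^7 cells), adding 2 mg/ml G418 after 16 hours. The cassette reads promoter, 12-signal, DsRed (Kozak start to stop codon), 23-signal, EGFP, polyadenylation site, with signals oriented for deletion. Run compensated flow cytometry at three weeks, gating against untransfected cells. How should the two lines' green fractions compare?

I first ask whether the intact cassette could make EGFP. Its transcript runs through both coding regions, but ribosomes should start at DsRed's Kozak sequence and leave at its stop codon. Without an internal ribosome entry site, downstream translation should be weak, so I expect red cells with little green. RAG-mediated deletion removes DsRed and makes EGFP the first reading frame.

Could cells turn green without RAG? Plasmid breakage and rejoining during integration could occasionally delete DsRed or place EGFP beside a cellular promoter. That needs a fairly particular accident in a cell that also retains G418 resistance, so I expect only a small background, shared by both lines.

I also consider DsRed's green emission, since untransfected cells cannot show where red-only cells will fall. Compensation should remove most of it, and any residue should be dim and track red intensity, unlike a separate EGFP-bright population.

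I therefore expect a clearly higher green fraction in 300-19P, whose recombinase has had three weeks to act, while the RAG-deficient pools stay mainly red with few green cells. The exact percentage depends on RAG activity and integration sites. Some 300-19P cells may be both red and green because they carry unrearranged copies or residual DsRed protein.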